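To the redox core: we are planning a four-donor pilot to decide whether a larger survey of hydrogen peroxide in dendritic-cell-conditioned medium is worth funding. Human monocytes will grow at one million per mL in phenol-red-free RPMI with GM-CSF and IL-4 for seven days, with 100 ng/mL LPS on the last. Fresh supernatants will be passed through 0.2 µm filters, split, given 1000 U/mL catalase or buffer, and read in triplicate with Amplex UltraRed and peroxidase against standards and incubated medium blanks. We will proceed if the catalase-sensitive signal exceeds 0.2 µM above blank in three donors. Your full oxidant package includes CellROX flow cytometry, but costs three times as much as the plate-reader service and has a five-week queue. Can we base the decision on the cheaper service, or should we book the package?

The decision rests on peroxide in the medium, so I need to know whether the plate assay could mislead me about that, and whether CellROX would rescue it. CellROX reports oxidation inside cells and is not specific for hydrogen peroxide. LPS-treated cells could stain brightly while leaving almost none outside, so neither a positive nor a negative result would change my reading of the supernatants.

Could the plate give me a false yes? Riboflavin in RPMI can generate peroxide in light, but the incubated blanks share that chemistry. Conditioned medium also contains released enzymes and metabolites that the blanks lack, and some might fluoresce or convert the probe without peroxide. Those are present in both halves of the split, however, so they should largely cancel in the catalase subtraction. Filtration removes cells that could keep producing oxidant during the read, and 1000 U/mL catalase is ample. Sensitivity doesn't trouble me either, since 0.2 µM is above typical detection limits for this assay.

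A false no is harder to dismiss. Over seven days, cells can release pyruvate, thiols and their own catalase, all of which pass through the filter. Peroxide they remove during culture is legitimately absent, because the survey concerns what the medium contains rather than total production. But continued loss after harvest, or interference with the peroxidase reaction, would make samples read low against standards that never met cells. The catalase split would not reveal that. I have no evidence that the loss is substantial here, but measuring it takes only a few wells, and flow cytometry would not measure it at all.

Four donors won't describe a population, though three clearing a preset threshold is a reasonable basis for funding a closer look, and the package would add no donors.

I would book the plate-reader service and keep the proposed rule, and I am confident the package isn't worth the cost or the wait. At harvest, I would spike an aliquot of each donor's supernatant with peroxide near the threshold and process it alongside the rest, counting a low reading as a true negative only if the spike is mostly recovered.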